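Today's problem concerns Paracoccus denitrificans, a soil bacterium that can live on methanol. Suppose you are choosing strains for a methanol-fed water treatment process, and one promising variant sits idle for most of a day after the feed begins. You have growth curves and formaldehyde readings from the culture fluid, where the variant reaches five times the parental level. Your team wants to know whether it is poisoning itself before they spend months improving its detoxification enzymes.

Two quite different cells could give you those readings. One is overflowing with formaldehyde. The other lets it escape too easily, and stays alive with a normal amount inside. Both may lag, so even a close match between lag and external formaldehyde cannot separate them. You must open the cells, and you must check their survival.

Start variant and parent near OD600 0.2, because idle cultures will not grow the biomass you need. Keep lanthanides equal, since they can change internal peaks. Budget over 5 mL per sample, and sample every two to three hours throughout the lag. The internal peak may precede the external one, and the parent may spike too. Each time, record OD600 and plate for colony counts.

Promptly spin 5 mL at 16,000 × g. Draw off all the liquid for Nash and formate assays. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, chosen in a pilot so that the parent reads clearly above blank. Bead-beat for five one-minute rounds, each followed by two minutes on ice, and spin out the debris.

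In triplicate, mix 50 µL lysate with 50 µL of 34 mM Purpald in NaOH. Wait 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh 0.1–100 µM standards.

Multiply that concentration by the resuspension volume and divide by total cell volume, which is cells harvested times mean cell volume from microscopy. Check spike recovery, and estimate carryover as leftover medium volume times external concentration.

Excess internal formaldehyde in dying cells supports toxicity, especially if methanol consumption pauses. Normal levels in surviving cells, with abundant formaldehyde and formate outside, suggest carbon loss. These patterns are correlations with a narrow basis in Methylobacterium, so judge against your own parent strain, and do not use them to predict tolerance of added formaldehyde.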